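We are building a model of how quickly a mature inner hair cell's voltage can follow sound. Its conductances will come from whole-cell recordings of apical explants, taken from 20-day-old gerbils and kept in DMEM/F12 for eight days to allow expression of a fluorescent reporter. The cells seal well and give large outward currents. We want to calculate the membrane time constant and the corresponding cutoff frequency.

Take the conductances from fresh tissue, or reculture in 40 µM free calcium (roughly 2.2 mM HEDTA) and verify against fresh cells. Cutoff frequency is approximately G/(2πC), with C the capacitance and G the conductance, to which fast BK channels contribute heavily during depolarisation. Millimolar calcium closes resting transducer channels, removing the depolarisation that maintains maturity. Cells therefore remain recordable for eight days, but lose BK by about day 5 and regain immature I_K1, around 100 pA by day 8 (both approximate). Your model would consequently be too slow. Low calcium increases transducer current, preserving more BK.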